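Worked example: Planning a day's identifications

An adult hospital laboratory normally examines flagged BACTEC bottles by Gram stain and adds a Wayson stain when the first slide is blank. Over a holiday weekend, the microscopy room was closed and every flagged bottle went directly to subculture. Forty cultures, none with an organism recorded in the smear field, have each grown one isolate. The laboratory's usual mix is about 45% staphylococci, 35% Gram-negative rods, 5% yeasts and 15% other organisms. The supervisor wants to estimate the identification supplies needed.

The usual mix becomes a poor guide when cultures have been selected because microscopy failed to reveal anything. Stains miss some groups much more often than others, so growth after negative Gram and Wayson smears can be roughly half yeasts, chiefly Candida albicans. Forecasting that growth requires weighting each group's prevalence by its chance of escaping both stains.

Here, however, every flagged bottle went directly to subculture. The smear fields are empty because no slides were examined, and the easily seen organisms are still in the batch. These forty cultures are an ordinary run of positives, and the usual proportions apply.

Multiply each proportion by the number of isolates. The supervisor should expect 40 × 0.45 = 18 staphylococci, 40 × 0.35 = 14 Gram-negative rods, 40 × 0.05 = 2 yeasts and 40 × 0.15 = 6 other organisms. A batch this small will vary by chance, so she should keep some spare supplies for each group. The plates can then be worked up in the normal way.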